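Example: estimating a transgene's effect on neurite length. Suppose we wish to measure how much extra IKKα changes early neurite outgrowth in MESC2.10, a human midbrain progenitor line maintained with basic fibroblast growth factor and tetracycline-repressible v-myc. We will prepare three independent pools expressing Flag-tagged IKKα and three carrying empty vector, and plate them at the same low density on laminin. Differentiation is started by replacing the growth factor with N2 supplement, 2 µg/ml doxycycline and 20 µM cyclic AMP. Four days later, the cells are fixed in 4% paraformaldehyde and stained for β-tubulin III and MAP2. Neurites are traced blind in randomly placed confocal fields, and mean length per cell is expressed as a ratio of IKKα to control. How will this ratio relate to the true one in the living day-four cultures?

Paraformaldehyde cross-links proteins and holds neurites in place on the laminin to which they are attached. β-tubulin III staining fills young neuronal processes along nearly their whole length, while MAP2 helps to confirm neuronal identity. At low density, the processes can be assigned to individual cells, and random fields and blind tracing keep the observer from favouring either group.

We might wonder whether fixation shortens the neurites, through shrinkage or loss of their finest tips. Adherent processes are anchored along their length, so the loss should be small, roughly a few per cent. More importantly, both groups receive the same treatment. If true mean lengths of 60 and 40 µm each shrink by 5%, we measure 57 and 38 µm, and the ratio remains 1.5. Even a fixed loss of 2 µm from each would move it only to 1.53. A meaningful distortion would require IKKα to make neurites much more or much less vulnerable to fixation, and nothing here suggests that it does.

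The measured ratio should therefore closely match the true ratio in the living day-four cultures, even if the absolute lengths are slightly low. Its uncertainty will come mainly from variation among pools, so we calculate a mean for each pool and base the confidence interval on three replicates per group. The result is a fair estimate of how much extra IKKα changes early neurite outgrowth.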